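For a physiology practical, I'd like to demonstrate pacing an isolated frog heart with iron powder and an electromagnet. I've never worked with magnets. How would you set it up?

I'd put the iron inside the ventricle and pulse a pointed electromagnet beside it, so each pulse knocks the iron against the wall. Rehearse first, as mechanical capture can be temperamental.

1. Get a 12 V coil drawing 1 to 3 A with a protruding soft iron core, tapered to a blunt 2 to 3 mm tip. Flat holding magnets have very little reach.
2. Power it from a current-limited supply through an Arduino-controlled MOSFET module, with a flyback diode across the coil, stripe towards positive. Check that iron in a tube of Ringer's jumps at 5 mm.
3. Mount a freshly isolated heart, obtained under your ethical approval, on a Straub cannula with aerated, room-temperature frog Ringer's. Use nonmagnetic fittings and record with a lever or force transducer.
4. Slow the heart by cooling the sinus venosus, or stop it temporarily with a ligature between sinus and atria, since you can only pace above its own rate.
5. Introduce about 5 to 10 mg of carbonyl iron, freshly suspended in 0.1 mL of Ringer's. Gather it against the wall with a low steady current, keeping the tip 1 to 2 mm away.
6. Switch to square pulses of about 50 ms, slightly above the spontaneous rate or at 30 per minute if arrested. Turn the current fully off between pulses, as the powder seems to need to loosen before it can strike again. Raise the pulse current until each gives a beat, and keep to 30 second runs to limit heating.

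Have students compare this with magnet pulses before the iron goes in. The tug itself moves the trace, so look for a full contraction following it.

If nothing captures, close the gap first, because force falls steeply with distance, then add iron. Next, tap the ventricle with a blunt glass rod. A beat suggests you need a stronger or sharper magnetic pulse, while no response calls for fresh Ringer's and a rest. As a fallback, lay a small patch of iron-loaded silicone on the ventricle and pull it into the wall from below.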